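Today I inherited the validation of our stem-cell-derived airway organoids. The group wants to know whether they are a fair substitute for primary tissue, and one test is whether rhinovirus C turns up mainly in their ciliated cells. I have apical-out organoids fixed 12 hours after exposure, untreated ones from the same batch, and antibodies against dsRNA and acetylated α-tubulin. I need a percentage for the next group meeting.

If I go by tufts, I could reject a good model. This virus can scatter apical tubulin within 12 hours while leaving FOXJ1 in place, making ciliated cells look like something else. I will therefore add FOXJ1, take positive nuclei as ciliated lineage, and note tufts only as a separate feature. Findings vary across labs, and my organoids may contain immature FOXJ1-positive cells, so I must check. If those cells are bare more often when infected than in untreated organoids, especially with diffuse tubulin, I will favor damage as the explanation.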